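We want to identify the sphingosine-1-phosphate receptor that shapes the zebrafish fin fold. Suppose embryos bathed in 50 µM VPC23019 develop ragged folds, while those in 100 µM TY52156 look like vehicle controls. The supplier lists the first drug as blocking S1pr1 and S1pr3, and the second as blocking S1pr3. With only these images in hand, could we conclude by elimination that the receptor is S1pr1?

The telling detail is that both results would come from fish embryos bathed at 50–100 µM, where these drugs can depart from their mammalian labels.

Begin with how a defect arises. A drug inhibits some set of receptors, and the fin changes if that set includes one it needs. Call the sets V for VPC23019 and T for TY52156. Assuming one responsible receptor and adequate blockade, the candidates are V − T.

The labels give {S1pr1, S1pr3} − {S1pr3} = {S1pr1}.

In zebrafish overexpression rescue, however, 50 µM VPC23019 appears to counter S1pr1, S1pr2, S1pr3a and S1pr5a, while 100 µM TY52156 counters only S1pr1 among them. The subtraction now leaves {S1pr2, S1pr3a, S1pr5a}, with S1pr3b undetermined. Our original answer has vanished.

This second answer is provisional too. The reason for the departures is unknown, so we cannot assume that the rescue profiles carry over to fins. We need a way to remove a receptor that does not depend on knowing V or T, and a verified knockout supplies it.

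If a drug acts solely through receptor R, two predictions follow. Treated controls should resemble untreated R knockouts, and treating those knockouts should add nothing, since the target is already gone. That gives the procedure.

1. Make and verify knockouts of the candidates, including S1pr1.
2. Expose knockouts and controls to vehicle and 1, 10, 50 and 100 µM drug, since the sets can change with dose.
3. Where both predictions hold, use the lowest effective concentration.
4. Where the drug adds effects, check editing and look for other targets by overexpression rescue. That assay also helps if neither drug nor knockout acts.
5. Where only the knockout acts, try fresh stock or injection, then another compound.

Reject the argument by elimination, and assign the defect only to a receptor whose knockout supports it.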